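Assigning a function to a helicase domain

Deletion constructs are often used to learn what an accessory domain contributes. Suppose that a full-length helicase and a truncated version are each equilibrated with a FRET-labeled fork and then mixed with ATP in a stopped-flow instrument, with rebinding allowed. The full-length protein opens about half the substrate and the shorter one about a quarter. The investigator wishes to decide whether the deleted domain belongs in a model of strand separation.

A quick reading would credit the domain with half the unwinding activity, although the way a reaction is started can produce a difference just as large. Enzyme stored briefly on DNA without ATP may reach only about half the plateau it attains after exposure to ATP. Treating both constructs identically does not guarantee that this cancels, since they may respond unequally.

The central remedy is to measure each construct both ways. Preincubate it with fork and trigger with ATP, then preincubate it with ATP and magnesium and trigger with fork. Keep timing and final conditions constant, beginning with five minutes at 37 °C, 2 mM ATP, 10 mM magnesium, 100 nM protein and 2 nM DNA.

Next, vary the preincubation length and ATP concentration without assuming that higher is better. For each construct, calculate advance ATP consumption as basal kcat × syringe enzyme concentration × time. Fit all curves to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], or one term where adequate, and tabulate A1 + A2 with the rates. ATPase-dead versions should show no gain.

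A gap that closes after ATP preincubation suggests that the domain affects the starting state or stability of the protein. A gap that persists is better evidence for a role in unwinding, once reannealing, inactivation and ATP depletion have been examined.

Before completing the model, compare size-exclusion fractions, including monomers, because truncation may change assembly and even monomers can respond to ATP. Vary both fork tails to reveal substrate preferences. Test any claim about single encounters by adding ATP with excess single-stranded trap DNA to preformed complexes, since DNA-triggered traces include binding and cannot answer that question.

Attach the order, substrate and turnover regime to every amplitude. The order effect is supported by only one helicase and remains unexplained, so its relevance to these constructs has to be measured.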